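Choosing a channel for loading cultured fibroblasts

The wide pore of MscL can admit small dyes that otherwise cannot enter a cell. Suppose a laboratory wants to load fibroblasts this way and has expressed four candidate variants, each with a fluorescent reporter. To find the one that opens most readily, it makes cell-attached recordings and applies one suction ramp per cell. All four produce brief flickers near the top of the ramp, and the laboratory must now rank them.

A ranking requires repeated ramps on each patch. Early sweeps often give partial responses, bursts of small events whose thresholds barely distinguish variants, probably because the cytoskeleton resists stretch. Repetition often brings out full responses, which are larger, less noisy and end sharply on release. A sensitive variant may then open at roughly half the suction.

Using matched 6–10 MΩ pipettes, ramp through the flickers to about 150 mmHg, release, and allow recovery. Start with about ten cycles, fixing the timing and maximum count in pilots. Treat reporter-only cells identically.

Classify sweeps blind to variant and pressure, discarding any that fail to regain baseline. Read the pressure at first evoked current, average each class separately per patch, and **rank variants on full responses alone**, with cells as replicates. Report partial thresholds, cycles to conversion and the fraction never converting separately.

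The supporting evidence is limited and comes from neurons, so check that full thresholds level off and agree with excised patches. Early responses may still better predict loading in undisturbed fibroblasts.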